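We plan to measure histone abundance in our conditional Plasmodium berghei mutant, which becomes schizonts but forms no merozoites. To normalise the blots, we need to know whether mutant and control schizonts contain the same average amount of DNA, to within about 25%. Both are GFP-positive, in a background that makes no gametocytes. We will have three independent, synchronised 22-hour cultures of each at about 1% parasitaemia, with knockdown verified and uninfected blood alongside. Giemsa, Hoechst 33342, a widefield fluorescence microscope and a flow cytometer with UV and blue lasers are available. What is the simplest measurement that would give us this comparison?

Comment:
We need an average DNA content per schizont, and the first question is whether counting nuclei would supply it. A mature schizont packs roughly twelve to twenty nuclei into a few micrometres, so miscounting by three or four would use up our whole tolerance. Our mutant might also replicate its DNA without separating the nuclei. Total Hoechst fluorescence per infected cell avoids both difficulties, which points us towards the cytometer.

Low parasitaemia could argue for enrichment, but at 1% a million red cells gives us ten thousand parasites within minutes. Sampling error will be far below the variation between cultures, and a density gradient might select differently between the lines. Host DNA is also manageable. Sixteen parasite genomes total about 300 megabases, whereas a mouse leukocyte holds over 5,000 and lacks GFP. Our uninfected blood will show where those cells and any red cells with nuclear remnants fall.

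Rupture deserves more thought, because only the control can release merozoites. If just one schizont in twenty broke and we counted all its progeny, the mean per fluorescent event would drop by around 40%. However, P. berghei schizonts generally stay inside their red cells in culture, with negligible reinvasion, and free merozoites scatter much less light than intact cells. An ordinary gate on single red cells removes them. With no gametocytes present, what remains should represent the population we want, and any difference in dye access between segmented and unsegmented parasites is likely to be well under 25%.

We will therefore stain an unenriched aliquot of each 22-hour culture with Hoechst 33342 under identical conditions and record the UV-excited signal from single, intact, GFP-positive red cells. We will compare background-subtracted arithmetic means across the three cultures per line, since a blot likewise sums material over all the cells loaded. We are confident that this will resolve the difference we care about without further measurements.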